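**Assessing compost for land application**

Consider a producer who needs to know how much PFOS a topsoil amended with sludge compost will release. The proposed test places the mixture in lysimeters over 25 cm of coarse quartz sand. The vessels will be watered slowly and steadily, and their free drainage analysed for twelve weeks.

The drained sand lies between the source and the sampler. Beneath contaminated topsoil, such thick beds retain PFOS, and months pass before the main breakthrough begins. The amended soil could thus appear misleadingly safe.

Measure the lag beforehand by dripping leachate-strength PFOS through outlets with and without sand at the intended unsaturated flow. If the difference is substantial beside twelve weeks' drainage, first try reducing or removing the bed in small vessels. The benefit is uncertain, so check for fines and moisture changes. Always extract any remaining bed and count its PFOS alongside that in soil and leachate.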